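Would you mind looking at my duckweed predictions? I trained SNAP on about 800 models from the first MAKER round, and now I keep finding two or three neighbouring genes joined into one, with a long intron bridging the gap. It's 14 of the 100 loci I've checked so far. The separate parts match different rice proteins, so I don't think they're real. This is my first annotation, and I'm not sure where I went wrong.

Those do sound like false fusions, a common problem after a first MAKER round. Most likely some of your 800 training models were already fused, teaching SNAP to accept long introns. SNAP can also join close neighbours even with clean training.

Open your 14 loci in a genome browser alongside the first-round models and evidence. If protein alignments bridge the gaps, check split_hit in maker_opts.ctl. The default of 10,000 bp is generous for compact duckweeds such as Spirodela, so try about 5,000, guided by your RNA-seq intron lengths. If assembled transcripts bridge them, set correct_est_fusion=1 and use stranded reads if available. If only SNAP does, concentrate on training, and check the gaps for unmasked repeats.

For retraining, keep complete models with an AED of 0.25 or less that match one rice protein over most of both lengths. Inspect those with the longest introns, since fused evidence can give a fused model a good AED. Even 500 clean genes will do. Then rerun MAKER with est2genome=0 and protein2genome=0.

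If fusions persist, add AUGUSTUS trained on the same set, and split the leftovers in Apollo. Keep your 100 checked loci out of training so you can see whether the 14 separate while the others stay intact.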